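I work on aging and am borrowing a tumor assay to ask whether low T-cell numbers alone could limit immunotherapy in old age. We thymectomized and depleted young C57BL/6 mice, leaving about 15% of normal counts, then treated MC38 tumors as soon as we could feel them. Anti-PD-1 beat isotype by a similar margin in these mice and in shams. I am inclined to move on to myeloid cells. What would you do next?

Concluding now that T-cell numbers do not matter would mistake an undemanding assay for an intact response. The surviving cells still function, and they can be enough for a newly palpable MC38 tumor.

First, vary the size at which treatment begins, making sure to cover 100–200 mm³. Keep both hosts and their isotype groups, since a response in shams says nothing about whether the hosts differ. Experience with larger MC38 tumors is mixed across laboratories, and only a local pilot will tell you how yours behave.

If large tumors ignore the antibody even in shams, add chemoradiotherapy. At 100–150 mm³, treat all four groups with 12 Gy to the tumor and one intraperitoneal cisplatin dose of 4 mg/kg. Follow with 10 mg/kg antibody or isotype on days 2, 5 and 8. Look for added control in shams that is missing in depleted mice, testing the host × treatment × time term in a mixed model of log volume.

Try this on a small scale first, as support is sparse. Any conclusion concerns blockade after chemoradiotherapy, and depleted young mice only partly model immune aging.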